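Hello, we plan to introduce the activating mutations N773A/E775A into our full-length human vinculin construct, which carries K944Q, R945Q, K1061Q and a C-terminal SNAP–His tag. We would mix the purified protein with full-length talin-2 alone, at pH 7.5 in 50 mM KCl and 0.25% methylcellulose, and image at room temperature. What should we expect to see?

You are releasing one restraint and watching for an overall change, which can disappoint when a backup preserves the original state. That requires an intact backup, though. Ordinary vinculin has one: its head and tail meet at two contacts, so N773A/E775A by itself leaves it too closed to condense talin-2.

Your starting construct already has the other contact disrupted, through its three tail substitutions. Adding the head pair therefore releases the last hold, and you should expect droplets.

Go ahead as planned. Condensation without another activator needs exactly what you will have, a full-length vinculin with both contacts disrupted, rather than the double mutant or an isolated talin-binding domain. Premix the proteins, dilute into your buffer across 1 to 6 µM each, and look after an hour for round droplets that fuse.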